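Dear student,

Whenever we compare a delivered agent with nothing at all, we measure the agent and its vehicle together.

Tiny disks of lipid and protein are used to carry a signalling protein to cultured mouse blood progenitors. Even empty, they can raise cell numbers, for reasons unknown. Set loaded disks against buffer, and the protein is credited with growth that its carrier supplied.

Similarly, a light-producing assay for tagged protein inside delivery particles can respond to particles with no tag, possibly because their own proteins weakly activate the detection enzyme. A buffer blank misses this, inflating the estimate. Both experiments need a control that keeps the vehicle.

Now to your plan.

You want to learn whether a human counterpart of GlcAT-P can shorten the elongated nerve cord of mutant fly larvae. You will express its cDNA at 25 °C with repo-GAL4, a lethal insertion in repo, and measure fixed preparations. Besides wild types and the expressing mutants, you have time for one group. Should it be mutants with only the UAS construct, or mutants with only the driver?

The first choice covers leaky expression, but leaves your vehicle out of the baseline, so its effects would be charged to the human enzyme. The driver is your empty disk or untagged particle. Unlike those, it errs towards hiding success. On the limited evidence available, one copy makes the already long mutant cord nearly half as long again, probably because glia are left short of repo. The human enzyme could undo all that extra length, merely match the UAS-only mutants, and be declared inactive.

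Take the driver-only mutants, with the same driver chromosome and any imaging reporter used in the expressing group. Subtract the expressing group's mean from theirs, and give a confidence interval. Describe partial shortening carefully, since it may include correction of the driver's contribution, and add UAS-only mutants when time allows.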